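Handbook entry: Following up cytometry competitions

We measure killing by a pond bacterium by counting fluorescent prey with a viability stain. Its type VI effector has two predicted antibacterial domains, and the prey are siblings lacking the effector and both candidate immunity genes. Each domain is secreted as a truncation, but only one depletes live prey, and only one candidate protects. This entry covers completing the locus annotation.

Such data can arise when a delivered, functional domain spares its own species despite deleted immunity. Its immunity gene then has nothing visible to prevent.

1. Choose a second species that is harmed by expressing the domain in its target compartment, because protection shows only in susceptible cells.

2. Remove the attacker's native antibacterial effectors and confirm continued secretion, because their killing would obscure yours.

3. Deliver each truncation to the new prey carrying neither, either, or both candidates. Rescue of live counts by just one candidate identifies that domain's partner.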